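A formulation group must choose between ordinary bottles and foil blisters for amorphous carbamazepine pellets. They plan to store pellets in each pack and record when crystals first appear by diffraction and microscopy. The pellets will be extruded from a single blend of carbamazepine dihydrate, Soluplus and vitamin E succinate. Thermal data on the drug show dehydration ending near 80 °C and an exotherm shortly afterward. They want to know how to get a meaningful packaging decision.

Crystals in stored extrudate are those left by manufacture plus those grown since, so judging packaging requires pellets that start without any. This hydrate is disordered only between dehydration and recrystallization. Uptake needs fluid polymer and mixing during that interval, but a preblend softens too late.

It follows that the carrier must melt first. Melt polymer and plasticizer upstream, cool to around 60 °C, and meter the dihydrate separately just before an intensive kneading block. Confirm by polarized light that fresh pellets are free of crystals, then test their still unknown storage stability.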